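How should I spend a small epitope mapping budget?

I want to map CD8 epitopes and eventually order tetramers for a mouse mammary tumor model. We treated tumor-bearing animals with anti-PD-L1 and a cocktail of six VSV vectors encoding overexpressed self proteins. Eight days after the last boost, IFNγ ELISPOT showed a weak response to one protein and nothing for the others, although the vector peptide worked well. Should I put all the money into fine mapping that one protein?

Hold the order, because your shortlist may be missing its best protein. Day 8 is timed for the response to VSV itself. Responses to encoded self-antigens can increase over the following weeks, and at one sixth of the dose, a useful antigen could read as zero now yet be clearly positive at a month. Settle the list this way first.

1. Immunize again and make your selection about 30 days after the last boost. This is the change that matters most. A day 10 cohort will show the direction of the response, but should never disqualify a protein.

2. Allocate harvest dates beforehand, and consult your survival curves so treatment starts early enough for controls to last. Log deaths, since survivors tend to be stronger responders and inflate late means.

3. Use equal doses of each vector. At both dates, include an irrelevant-antigen vector group matched for total dose and anti-PD-L1, plus an antibody-only group. Blockade alone can expand antitumor cells, and vector without tumor antigen can suppress them.

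4. Test purified CD8 cells against your tumor, an unrelated tumor, candidate peptides and a vector peptide. Keep the early plating density at day 30, adding a lower one in case wells become crowded.

5. Compute net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Retain proteins exceeding vector controls from the same date, and confirm with the peptide wells that any rise is specific to the encoded antigen.

6. Give negative vectors individually at full dose before abandoning them. Where counts are marginal but increasing, add a later harvest.

Then map whatever passes. Evidence for the slow rise is confined to one antigen and model, so day 30 is a starting point and may not be your peak. You will also need a separate experiment to learn whether these T cells control tumors.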